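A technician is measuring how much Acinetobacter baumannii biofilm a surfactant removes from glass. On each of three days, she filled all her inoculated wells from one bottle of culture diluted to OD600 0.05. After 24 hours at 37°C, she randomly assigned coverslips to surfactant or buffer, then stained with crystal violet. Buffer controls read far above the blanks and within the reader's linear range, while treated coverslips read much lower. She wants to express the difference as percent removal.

Most people would subtract the blank and divide treated by control. To see whether that works, consider how a reading arises.

A control reads C = B + kM, where B is background, M is biomass remaining after buffer, and k converts biomass to absorbance. If the surfactant removes a further fraction f, a treated coverslip reads T = B + kM(1 − f).

Dividing cancels M only if both groups would otherwise carry the same biomass. This fails when one comes from a static starter and the other from a shaken one, because static A. baumannii starters give much more biofilm even at equal OD. Here, one bottle supplied both groups each day, so starter history cannot explain their difference. The controls also leave ample room to measure a loss.

The ordinary calculation therefore stands:

Percent removal = 100 × [1 − (T − B) ÷ (C − B)].

She should calculate this for each day and report the mean and spread of the three values as removal of stained biomass. Nothing needs regrowing.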